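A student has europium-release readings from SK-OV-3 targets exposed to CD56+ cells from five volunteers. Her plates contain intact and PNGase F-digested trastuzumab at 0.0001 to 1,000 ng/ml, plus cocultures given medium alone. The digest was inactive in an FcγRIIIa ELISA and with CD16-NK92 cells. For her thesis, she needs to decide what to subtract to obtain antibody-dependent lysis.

Approximate lysis at dose c as B + Mc/(E + c), with background B, maximum added killing M and half-maximal dose E. Suppose digestion multiplies E by about 200.

For NK92 cells, E moves from around 100 to 20,000 ng/ml, far beyond her range. For primary cells, it moves from around 1 to 200 ng/ml, inside her range. Even with a smaller M, the digest can reach roughly 40% of intact-antibody lysis.

She should therefore subtract each volunteer's medium-only cocultures and analyse the digest as a weakened antibody with its own curve.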